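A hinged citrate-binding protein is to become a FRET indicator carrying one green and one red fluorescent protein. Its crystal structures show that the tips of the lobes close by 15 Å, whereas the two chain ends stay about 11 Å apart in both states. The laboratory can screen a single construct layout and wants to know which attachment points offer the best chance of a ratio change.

Emission ratios arise from dipole coupling, with E = 1/[1 + (r/R0)^6] at separation r. Since R0^6 is proportional to the orientation factor κ², it follows that E/(1 − E) ∝ κ²/r^6. At fixed r, doubling κ² lifts E from one third to one half. Stationary ends can therefore signal through rotation, while bulky insertions at the tips risk blocking folding or closure.

So fuse to the ends, cross all native and circularly permuted donors and acceptors to sample angles, and keep pairs whose peaks move oppositely with citrate. Evidence for this preference is limited, so keep loops as a fallback.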